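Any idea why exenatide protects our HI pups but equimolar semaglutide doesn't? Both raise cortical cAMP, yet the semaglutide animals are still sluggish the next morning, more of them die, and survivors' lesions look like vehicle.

My best bet is that semaglutide is overdosed and making your pups hypoglycaemic. It lasts far longer than exenatide, so equimolar dosing doesn't match exposure, and the cAMP rise suggests it's active.

- In injured pups, semaglutide can lower glucose within 30 minutes and for a day or more, at doses where exenatide doesn't. Low glucose worsens brain injury and could cancel the protection. Poor suckling may add dehydration. Try single doses at a half, a third and a tenth of your current one.
- Less likely, albumin binding may delay brain entry. If glucose is normal, compare cAMP at one and four hours, and dose earlier if it lags.

The quickest check is glucose in injured pups on each drug and vehicle, before dosing and at 30 minutes, 2 hours and 24 hours. If it falls, give 2 mg/g glucose orally and recheck. The link to lost protection isn't proven, so test vehicle, your current dose and a lower one, each with and without glucose.

Also check weight, milk spots and temperature at 4, 12 and 24 hours, including drug-treated shams. Sluggish shams would point to systemic effects, though healthy ones wouldn't exclude them after injury, and rescue with feeding and warmed fluids would implicate intake. Report deaths alongside lesions, since survivors are a biased sample. If tolerated doses still fail with normal glucose, stay with exenatide.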